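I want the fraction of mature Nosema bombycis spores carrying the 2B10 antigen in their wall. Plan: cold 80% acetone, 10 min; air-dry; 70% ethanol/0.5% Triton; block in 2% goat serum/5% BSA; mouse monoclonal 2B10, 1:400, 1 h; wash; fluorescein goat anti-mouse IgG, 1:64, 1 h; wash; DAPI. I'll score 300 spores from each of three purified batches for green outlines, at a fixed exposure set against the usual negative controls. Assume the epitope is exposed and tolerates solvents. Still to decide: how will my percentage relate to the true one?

Let's follow a spore through. Acetone, drying, ethanol and Triton fix it and strip lipids, but leave the chitin and protein wall, and we are given that the epitope survives. Washing may detach spores, which matters only if loss depends on the antigen, and we have no reason to expect that.

Could the treated wall bind either antibody nonspecifically? It could, and 1:64 is a fairly concentrated secondary. However, goat serum and BSA compete for those sites, and false positives would have to outshine the negative controls. With matched irrelevant mouse IgG and secondary-only slides setting our threshold, stickiness and autofluorescence are already accounted for.

Could the labels mislead us during imaging? Ultraviolet exposure can give DAPI a weak green emission, but that would be nuclear, whereas we score outlines. Fluorescein fades, but brief exposures in a mildly alkaline mountant should not erase a clear rim. Capturing green first limits both effects.

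We should therefore get approximately the true percentage, with no substantial bias in either direction. Counting 300 spores gives a rough 95% sampling margin of at most six percentage points per batch, or about three overall if the batches agree.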